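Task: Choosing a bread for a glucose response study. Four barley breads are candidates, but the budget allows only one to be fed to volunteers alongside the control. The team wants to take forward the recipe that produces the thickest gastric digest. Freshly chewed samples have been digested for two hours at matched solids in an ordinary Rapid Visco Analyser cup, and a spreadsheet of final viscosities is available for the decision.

The usual approach is to pick the highest final reading, but that assumes every sample was mixed. A cohesive bolus can circle a smooth cup intact, so the ranking may partly reflect which breads stayed in a lump. No known correction repairs those numbers.

Repeat the screen with three plastic baffles, each 1 × 1 × 50 mm, secured vertically around the wall at equal spacing. Keep the standard paddle so that boluses break in the remaining gap of about 1 mm. First verify that the strips tolerate warm acid and that the paddle runs freely without carrying a lump.

Digest randomised triplicates at 12.5% solids, pH 3, 37 °C and 120 rpm for two hours, retaining raw readings every second. Transient spikes probably show fragments catching, and their end suggests how soon each bread disintegrates. Confirm breakdown by neutralising with bicarbonate and wet-sieving that day.

Choose using the final baselines, treated as relative values. Neither thickness nor breakdown time alone predicts glucose release, so the feeding study must still establish any benefit.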